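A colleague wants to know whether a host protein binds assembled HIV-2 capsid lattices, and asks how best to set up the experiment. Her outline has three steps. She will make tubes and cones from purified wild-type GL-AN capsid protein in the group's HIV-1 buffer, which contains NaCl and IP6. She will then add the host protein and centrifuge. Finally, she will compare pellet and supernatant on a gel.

Change the first step, or missing lattice could look like failed binding. With IP6, GL-AN protein barely assembles in NaCl, if at all, but starts within minutes in glutamate. Incubate 200 µM protein for an hour at 37 °C in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0. Lower pH gives mostly spheres. Labs' results are mixed, so try 1 M and 3 M NaCl in parallel and inspect all three by electron microscopy. Begin the binding assay with a sample that visibly contains cones and tubes.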